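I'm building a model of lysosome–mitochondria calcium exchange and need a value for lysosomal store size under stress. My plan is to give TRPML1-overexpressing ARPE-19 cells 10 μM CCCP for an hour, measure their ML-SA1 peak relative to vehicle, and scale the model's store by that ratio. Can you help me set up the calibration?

That ratio would inflate your modeled store. This exposure boosts the ML-SA1 peak, likely through oxidant-sensitized channels, while reducing channel-independent release by GPN.

Collect both responses on separate sister coverslips, using Fura-2 in Ca²⁺-free medium with 1 mM EGTA. Their disagreement doesn't by itself justify a TRPML1 leak term. Since the pairing lacks validation against direct store measurements, let GPN constrain store size only loosely. Fit the agonist peak as a separate output, with channel gating and cytosolic clearance free to change.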